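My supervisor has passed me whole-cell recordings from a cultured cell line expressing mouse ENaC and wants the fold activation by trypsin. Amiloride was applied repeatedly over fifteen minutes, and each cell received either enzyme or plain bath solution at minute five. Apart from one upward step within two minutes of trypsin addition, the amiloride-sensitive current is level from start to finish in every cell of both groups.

Does it matter when I read these? It would in native tubules, where the trypsin response peaks and falls within minutes, and early collecting duct currents climb unaided. There I would need a fixed early reading with the mock change subtracted.

Here, though, the traces are level on either side of the step, and untreated cells never move. There is no decay to outrun or drift to remove. I'll simply divide each cell's plateau amiloride-sensitive current by its baseline and report those ratios with their spread and the absolute currents.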